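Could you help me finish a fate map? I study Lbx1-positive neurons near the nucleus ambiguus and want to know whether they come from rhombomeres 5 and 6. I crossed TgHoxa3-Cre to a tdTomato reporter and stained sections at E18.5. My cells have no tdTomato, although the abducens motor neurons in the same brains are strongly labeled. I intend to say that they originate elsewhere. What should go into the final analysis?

The usual move is to read absent label as an origin outside r5/r6, but your transgene skips caudal r6. Abducens neurons come from r5, so they cannot expose that omission.

Make MafB-Cre your deciding cross, because it includes all of r6. Run TgHoxa3-Cre and Egr2-Cre alongside it, each with the same reporter. In matched E11.5 embryos, locate the r5/r6 border from the Egr2-Cre r5 stripe and measure the caudal reach of the other two. Published support is thin, and your colony's boundaries may differ.

Then calculate, per animal and driver, double-positive cells divided by all Lbx1-positive cells in your group. Label from every driver indicates r5. Label from both broader drivers without Egr2-Cre indicates rostral r6, and label from MafB-Cre alone suggests caudal r6. Intermediate fractions may reflect mosaicism or mixed ancestry. Stain for Cre in the mature cells too, since MafB can switch on after differentiation.

Claim an outside origin only if MafB-Cre is negative with its coverage confirmed. Until then, state that caudal r6 remains untested.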